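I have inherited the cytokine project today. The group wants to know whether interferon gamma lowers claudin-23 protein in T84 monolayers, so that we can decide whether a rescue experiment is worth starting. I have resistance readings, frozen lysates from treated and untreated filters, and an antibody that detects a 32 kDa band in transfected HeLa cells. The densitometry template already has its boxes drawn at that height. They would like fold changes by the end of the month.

A fold change is only useful if my box surrounds claudin-23, and nobody has established that in T84 cells. The HeLa lane shows that the antibody recognizes the protein. However, claudins assemble with one another, and some assemblies withstand SDS. In T84 lysate I should anticipate a band near 130 kDa. With the existing template I could divide background by background and cancel the rescue for no reason.

Identification therefore comes first. I will grow a non-silencing control and two independent knockdowns to the same maturity, since expression climbs with differentiation. I will prepare them exactly like the frozen samples, run and transfer 15 to 250 kDa, and probe the entire sheet. The boxes go around whatever drops in both knockdowns. Junctional staining should drop as well.

Then I can measure those bands in the cytokine samples, normalize to total protein, and divide treated by untreated. I will report observed masses with the lysis, reduction and heating conditions. The 130 kDa expectation rests on narrow evidence, and I do not know whether our preparation changes it.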